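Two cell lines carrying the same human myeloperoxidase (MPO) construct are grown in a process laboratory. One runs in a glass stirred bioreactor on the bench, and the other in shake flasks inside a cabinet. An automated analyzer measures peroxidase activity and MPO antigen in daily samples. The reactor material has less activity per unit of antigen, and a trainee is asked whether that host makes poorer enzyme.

**1. Blaming the host now could mistake damage after secretion for faulty synthesis. Why?**

Both cells and lit medium generate hydrogen peroxide, and these cultures differ in cells and lighting. Peroxide inactivates MPO beyond recovery, but the immunoassay still registers it. The ratio can therefore fall even when the enzyme left the cell intact.

**2. How should the runs be repeated?**

Above all, supply catalase throughout culture. Cover both vessels and exchange their complete, catalase-supplemented medium every 24 hours. Take 0.5 µM as a provisional dose, then titrate in each vessel to a common level beyond which neither ratio improves. Run controls without catalase, and untransfected controls with it. Draw samples into 50 nM catalase and 1 mM PMSF.

**3. Can those samples go straight into the analyzer?**

They cannot for activity, because catalase would deplete the reagent peroxide. Trap MPO on an antibody-coated plate, wash, then add TMB. Determine antigen separately against the same purified calibrator, and divide active by total MPO. Only a gap that outlasts saturating catalase suggests that the hosts make different enzyme.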